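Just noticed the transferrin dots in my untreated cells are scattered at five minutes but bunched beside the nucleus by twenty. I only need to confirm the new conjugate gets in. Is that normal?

Yes, that's normal. At five minutes transferrin is mostly in scattered early endosomes, and by twenty it has collected in recycling endosomes beside the nucleus. That shift is good evidence that your conjugate gets in and traffics properly, so you can go ahead and use it.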